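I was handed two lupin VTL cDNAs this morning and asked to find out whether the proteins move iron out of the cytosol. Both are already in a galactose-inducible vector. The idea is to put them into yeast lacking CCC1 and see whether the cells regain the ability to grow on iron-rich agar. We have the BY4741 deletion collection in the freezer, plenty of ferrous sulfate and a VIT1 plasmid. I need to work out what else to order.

Ordinarily I would take the mutant from our collection, but blank spots would then be inconclusive. VTLs that rescue in the W303-derived strain DY150 can fail completely in BY4741, and picking extra transformants would only repeat the same background. I will therefore request DY150 Δccc1 with its wild-type parent and run my candidates and every control there. The supporting evidence is slim, so I cannot assume BY4741 always fails. If I try it while waiting, anything negative gets repeated in DY150 before I say a word about the lupin proteins.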